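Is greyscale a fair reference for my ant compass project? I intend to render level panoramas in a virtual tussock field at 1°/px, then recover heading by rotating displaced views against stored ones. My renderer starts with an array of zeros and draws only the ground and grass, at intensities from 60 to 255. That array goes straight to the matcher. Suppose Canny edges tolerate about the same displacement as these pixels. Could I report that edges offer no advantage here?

Your array starts at zero and only terrain gets drawn, so your sky is already zero. That makes your greyscale a fair reference as it stands.

The trouble with such comparisons arises when simulated tussocks stand against a bright sky. Raw pixels are then about the poorest encoding in level, unobstructed views, while blacking out the sky brings them even with Canny at 1°/px. Someone using those renders needs both pixel versions to avoid giving edges too much credit. For you, the two versions would be identical, so there is no extra run to do.

Carry on with the same rendering for stored and displaced views. At each sideways offset, calculate the fraction of locations whose heading is wrong by more than 22.5°, and compare the offsets at which pixels and edges reach 10%. State the background value in your methods so readers know what your greyscale contains.

If the two distances are about equal, report that Canny offers no advantage over pixels in your level views at 1°/px.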